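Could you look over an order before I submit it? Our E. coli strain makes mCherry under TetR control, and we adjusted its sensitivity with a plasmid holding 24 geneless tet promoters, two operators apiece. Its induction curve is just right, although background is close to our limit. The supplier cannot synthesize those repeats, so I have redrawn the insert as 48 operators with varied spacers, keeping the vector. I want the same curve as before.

Order shorter versions too, because 48 will probably exceed your background limit. Bare operators capture TetR better than operators inside promoters, even geneless ones. Your redesign should therefore leak more, give lower fold induction and respond to less inducer.

The evidence is narrow and gives no general exchange rate, so build arrays of 6, 12, 24 and 48 operators. Titrate them beside the original and the empty vector, including zero inducer and doses below your usual range. Keep the shortest whose midpoint, background and fold induction adequately match the original.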